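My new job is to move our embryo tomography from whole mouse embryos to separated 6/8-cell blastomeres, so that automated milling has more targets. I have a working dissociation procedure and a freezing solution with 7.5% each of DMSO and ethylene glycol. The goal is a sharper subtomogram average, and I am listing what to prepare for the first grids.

Smaller cells cool more readily, so the solution should change too. I will prepare 2.33% DMSO with 2.33% ethylene glycol, roughly a third of the whole-embryo strength and enough to vitrify these blastomeres reliably. Dropping to 1.75% of each would leave some crystalline ice. Our old mixture would pass inspection, but its surplus cryoprotectant would make proteins fainter against the solvent and harder to align. On our freezer I will bracket 2.33%, keeping cells apart, and settle on the lowest level that vitrifies repeatedly, even if a stronger one works first.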